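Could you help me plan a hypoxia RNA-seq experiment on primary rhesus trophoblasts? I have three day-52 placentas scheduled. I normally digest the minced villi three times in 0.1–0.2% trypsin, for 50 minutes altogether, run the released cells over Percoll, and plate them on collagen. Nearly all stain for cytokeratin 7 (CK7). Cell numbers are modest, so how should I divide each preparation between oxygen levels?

Fix the harvest first, or you may mostly sequence unidentified cells carrying both CK7 and vimentin. Later digests can give far more trophoblasts, with little stroma after Percoll and plating. Set your three digests aside, run five more (0.2% trypsin, 30 minutes, 37 °C, agitated), and add serum to 10% to each. Pool these five and process as usual. The evidence comes from one laboratory, so co-stain both pools at 24 hours, requiring at least 90% CK7-positive, vimentin-negative cells. Then split each placenta's qualifying pool across all oxygen levels.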